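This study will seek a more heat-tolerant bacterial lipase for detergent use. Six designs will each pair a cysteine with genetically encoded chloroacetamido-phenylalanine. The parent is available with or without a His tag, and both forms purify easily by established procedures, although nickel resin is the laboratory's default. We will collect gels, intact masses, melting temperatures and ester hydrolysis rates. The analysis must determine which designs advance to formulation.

**Material.** All designs and the parent will be prepared untagged by ion exchange, with resin and pH matched to the lipase's isoelectric point and stability. Similarly stapled myoglobin can oligomerize when tagged and nickel-purified, so the default route could cost us a good site. Those observations are few and may not extend to lipase, but avoiding the risk here takes little effort.

**Quality checks.** Reducing and nonreducing gels will distinguish disulfides from other links between chains. A loss of 36 Da will indicate stapling. Every sample needs both checks, because a lone mass peak can coexist with dimer. Any overnight incubation near pH 8.5 will be compared with an unincubated aliquot, as it might improve closure or increase dimer.

**Mixed samples.** Where oligomers appear, we will recover monomer by gel filtration, or revise the electrophile or site if too little remains. Oligomers in any nickel-purified pilot batch will not count against a design.

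**Selection.** We will compare fully stapled monomers with the parent and advance those that melt higher while retaining adequate hydrolysis rates.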